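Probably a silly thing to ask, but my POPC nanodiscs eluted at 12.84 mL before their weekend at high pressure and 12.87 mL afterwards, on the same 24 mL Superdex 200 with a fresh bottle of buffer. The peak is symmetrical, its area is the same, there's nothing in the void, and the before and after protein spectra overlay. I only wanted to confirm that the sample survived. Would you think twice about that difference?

No, your sample survived. A 0.03 mL shift is only 30 µL on a 24 mL column, well within normal run-to-run variation, especially with fresh buffer. A symmetrical peak with the same area and an empty void argues against aggregation, fusion or loss, and the overlaying spectra show that the protein is unchanged. I'd record it as intact after pressure and carry on using it.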